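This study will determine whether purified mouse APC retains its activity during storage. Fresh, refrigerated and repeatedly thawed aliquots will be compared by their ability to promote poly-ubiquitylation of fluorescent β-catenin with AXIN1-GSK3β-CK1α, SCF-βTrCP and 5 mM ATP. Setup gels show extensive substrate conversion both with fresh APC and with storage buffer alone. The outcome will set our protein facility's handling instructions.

Because fully active AXIN1-bound kinases drive extensive conversion unaided, damaged aliquots could resemble fresh ones. All comparison reactions will therefore receive enough CHIR-99021 to inhibit GSK3 partially, which preferentially lowers the APC-independent signal. We will start at 5 µM and 30 minutes. These settings are unvalidated for this material, so a 0 to 20 µM pilot will identify the greatest fresh-to-buffer ratio with measurable baseline and substrate remaining. With f denoting the poly-ubiquitylated fraction of β-catenin, retained activity will be [f(stored) − f(buffer)]/[f(fresh) − f(buffer)], averaged over three independent experiments.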